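How can a binding test miss something that is certainly there?

Biochemists spot lipids onto membranes to see which proteins attach. Coating the membrane with a blocking protein beforehand can erase real binding, possibly because the bulky blocker covers the small lipid heads. Adding blocker and test protein together can improve detection.

Electron microscopists find that certain antibody fragments attach to lone subunits of a viral surface protein, but not to its closed, three-part assembly. The fragments seem to break it apart, but probably just cannot reach a site covered by neighbouring subunits.

In both cases, the target's surroundings appear to decide whether it is seen.

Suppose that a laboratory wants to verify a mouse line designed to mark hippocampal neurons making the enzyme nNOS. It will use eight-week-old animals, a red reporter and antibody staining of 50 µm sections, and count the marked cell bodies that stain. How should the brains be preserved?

Preservation also alters a target's surroundings before the probe arrives. Like the blocker or the neighbouring subunits, crosslinks from the customary 4% paraformaldehyde probably obstruct binding, making an accurate mouse line look sloppy.

The laboratory should cut both dose and exposure, fixing briefly in 1% paraformaldehyde and avoiding 4% even for perfusion. This can roughly double the count. The best duration is unsettled, so one, two and four hours of cold immersion make a reasonable pilot. Pyramidal neurons will also stain, ruling them out as negative controls, and cell-body counts will still omit neurons stained only in their branches.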